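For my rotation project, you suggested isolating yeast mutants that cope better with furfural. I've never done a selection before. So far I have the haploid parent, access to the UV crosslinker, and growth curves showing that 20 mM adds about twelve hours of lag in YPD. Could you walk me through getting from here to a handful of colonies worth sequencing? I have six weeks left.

I would mutagenise with UV, then enrich by serial transfer in furfural. Yeast detoxifies furfural during the lag, so transfers favour mutants that recover sooner.

In week one, freeze the parent and make a kill curve. Spread about 200 cells per plate, irradiate with lids off at 0, 25, 50, 100 and 200 J/m² (100 J/m² is 100 on a display in units of 100 µJ/cm²), and incubate in the dark. Choose roughly 30 to 50% survival. Treat four independent plates of about ten million cells, wash them off, and recover overnight in YPD in foil.

In weeks two and three, inoculate each pool at OD 0.1 into 20 mM furfural, alongside an unirradiated control. Transfer as soon as cultures reach OD 1 to 2, stepping towards 30 or 40 mM as lag shortens, and freeze samples each time. Add furfural fresh in the hood and cap tightly, since it is toxic and volatile. If a culture stalls, drop back a step. If none improves, plate the pools on the lowest dose that stops the parent. Find that dose on agar at your real plating density, including doses well below 20 mM, since scattered cells may not clear furfural as a whole culture does.

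In week four, streak out and test about eight colonies per pool. Passage them twice without furfural to exclude temporary adaptation, then compare lag in triplicate.

By week five, send the best from each pool, plus the parent, for sequencing. Genes hit in independent pools are your strongest leads.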